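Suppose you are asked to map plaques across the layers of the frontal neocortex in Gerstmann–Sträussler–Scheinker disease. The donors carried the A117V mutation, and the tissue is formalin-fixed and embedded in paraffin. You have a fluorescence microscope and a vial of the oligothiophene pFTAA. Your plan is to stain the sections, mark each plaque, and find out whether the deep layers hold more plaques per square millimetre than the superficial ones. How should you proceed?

Whenever you put an oligothiophene on prion protein (PrP) amyloid, ask which variant and which region you have. There is a combination in which these dyes mislead you. In fixed cerebellum with the F198S mutation, pFTAA and its relative HS-84 leave the PrP cores dark. What glows is a rim around them, probably amyloid-β. For that tissue you would find the cores with thioflavin S, and immunostain neighbouring sections for mid-region PrP and amyloid-β.

Now look at our donors. They carried A117V, and we are in the neocortex. Both oligothiophenes light these plaques, just as thioflavin S does, so the dye you have will do the job.

Let me take you through it. First, cut sections of uniform thickness that run from the pial surface to the white matter, following your laboratory's rules for prion tissue. Second, dewax and rehydrate them, stain with your usual pFTAA protocol, rinse and mount. Third, carry along a known positive section to show that the stain worked, and an unstained one to show what glows by itself. Adult cortex contains lipofuscin, and you don't want that in your counts.

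Fourth, image the full depth of the cortex with the same settings for every donor. Fifth, draw the layer boundaries with the help of an adjacent Nissl section. Do this with the plaque image hidden, so that the plaques cannot influence where you put the lines. Finally, count plaques by one consistent rule, divide by the area examined in each layer, and compare deep with superficial layers within each donor.

Your question is where the plaques lie, and in this tissue pFTAA shows you. Go ahead and make the map with it.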